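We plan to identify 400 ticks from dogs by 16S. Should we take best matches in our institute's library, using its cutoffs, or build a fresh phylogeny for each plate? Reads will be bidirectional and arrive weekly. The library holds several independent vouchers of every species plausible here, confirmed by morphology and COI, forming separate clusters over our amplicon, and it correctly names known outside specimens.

Accepting a best match means accepting another specimen's name. That goes wrong when the name is unverified and no correct entry is there to contest it. In public data, for instance, Ixodes acuminatus perfectly matches the 16S region of JN248424.2, a complete mitogenome labelled I. ricinus.

The protection is to have all the likely species represented, with each reference clustering among independently identified members of its species over the exact region sequenced. Your library already meets those conditions, and has been tested on specimens outside it. Weekly trees would repeat finished work. Take the best matches and apply the library's cutoffs.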